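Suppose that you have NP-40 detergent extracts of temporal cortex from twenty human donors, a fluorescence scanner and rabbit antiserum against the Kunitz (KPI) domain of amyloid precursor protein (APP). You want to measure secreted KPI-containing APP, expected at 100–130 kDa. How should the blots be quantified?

Only size would separate the target from its relatives here, and molecules that migrate together tend to be counted as the expected one. In plasma, a fatty-acid-linked oligonucleotide travels in an albumin-sized peak that can persist without albumin, possibly because similarly sized proteins carry it. Likewise, counting everything APP-sized would overestimate secreted APP.

Anti-KPI can detect an additional band near 100 kDa, perhaps immature APP or the related APLP2, which antibodies to the cleaved ends of sAPPα and sAPPβ fail to recognise. Run a 7.5% gel, add mouse cleavage-specific anti-sAPPα in a second channel, and quantify only the KPI band overlapping its upper band. Report this as pooled APP-KPI, since detergent also extracts full-length APP of similar size. Measure the secreted forms from each cleavage-specific antibody's upper band.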